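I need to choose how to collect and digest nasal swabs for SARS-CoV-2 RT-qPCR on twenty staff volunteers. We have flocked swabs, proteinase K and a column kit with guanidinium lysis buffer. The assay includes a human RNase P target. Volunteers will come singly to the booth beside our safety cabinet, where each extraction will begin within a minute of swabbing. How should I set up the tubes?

Poor swabbing is the obvious worry, but the human target will flag swabs that collect too little.

What catches my eye is a fragile analyte collected in a raw body fluid. Such mixtures go on reacting until something stops them, so the original material dwindles with time. In swabs that travel for days, nasal RNases probably eat into the viral RNA, putting weak positives at risk. That is the reason to prefill transport tubes with proteinase K in water, where it keeps for a couple of weeks.

But the loss needs a wait, and my swabs won't have one. Each reaches denaturing lysis buffer almost as it leaves the nose, so there is no journey to protect. I'll use ordinary dry tubes, add lysis buffer and proteinase K in the cabinet as the kit directs, and purify as usual.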